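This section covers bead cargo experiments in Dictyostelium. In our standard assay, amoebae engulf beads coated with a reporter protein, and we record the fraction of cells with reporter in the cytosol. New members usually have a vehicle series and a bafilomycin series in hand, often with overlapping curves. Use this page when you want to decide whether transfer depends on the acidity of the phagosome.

Each positive cell records transfer at whatever pH its phagosome actually reached. If bafilomycin leaves mild acidity, even acid-triggered transfer can look unchanged. Support for this comes from mammalian cells and is inconsistent, so check it in amoebae.

1. Follow internalised, matched pHrodo beads in live cells throughout the chase, because drug dose does not establish neutrality.
2. Calculate (inhibited − starting)/(vehicle − starting) from the signals, because comparison with vehicle alone hides a small rise. Do not read this fraction as a pH.
3. Assay transfer with vehicle, bafilomycin and ammonium chloride in parallel, because the base neutralises by a different mechanism. Maintain the lowest dose that flattens the signal, and confirm that the reporter still functions.
4. Dilute the cargo at constant total protein and score one-bead cells, because percentages can conceal large losses.
5. Call acidification dispensable, within assay sensitivity, only when transfer survives both treatments with verified neutralisation. Two blocks support a requirement. A block by base alone is only suggestive, because it also swells compartments. An unchanged bafilomycin curve alone argues only against needing strong acidification.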